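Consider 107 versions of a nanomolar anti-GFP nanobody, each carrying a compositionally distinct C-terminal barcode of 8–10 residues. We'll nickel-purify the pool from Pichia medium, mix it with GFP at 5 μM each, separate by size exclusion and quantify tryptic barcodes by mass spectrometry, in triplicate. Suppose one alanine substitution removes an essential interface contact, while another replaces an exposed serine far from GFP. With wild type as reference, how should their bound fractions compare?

On mixing, each variant is present at about 47 nM within a 5 μM pool. One concern is that so much GFP could drive even a weakened mutant into complex. That mutant, however, is surrounded by tight binders competing for an equimolar supply. Free GFP falls to roughly 0.1 μM, or somewhat more if part of the pool is inactive, so a variant weakened to micromolar affinity is already largely unbound.

The molecule then spends tens of minutes on the column, where each dissociation lets it fall behind the complex. Assuming a rough association rate of 10⁶ per molar per second, a nanomolar binder holds on for around 15–20 minutes and readily rebinds within the complex band. A mutant weakened a hundredfold or more lets go within seconds and competes poorly for recapture. Once fractions are collected, dissociation no longer matters, because the barcode records where the molecule eluted.

The barcode itself could perturb binding, but a short C-terminal extension lies away from the binding surface and is unlikely to rival the loss of an essential contact.

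The interface mutant should therefore show a much lower bound fraction than wild type, eluting mainly as free nanobody, while the distant serine mutant should remain mostly bound, like wild type.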